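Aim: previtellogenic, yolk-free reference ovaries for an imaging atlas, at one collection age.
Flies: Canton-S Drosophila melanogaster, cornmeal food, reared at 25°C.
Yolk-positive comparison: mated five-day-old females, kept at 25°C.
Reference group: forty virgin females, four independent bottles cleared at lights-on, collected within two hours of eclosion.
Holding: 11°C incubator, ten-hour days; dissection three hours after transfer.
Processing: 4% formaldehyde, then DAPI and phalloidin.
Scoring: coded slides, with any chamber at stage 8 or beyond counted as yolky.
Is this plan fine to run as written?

Females collected within two hours of eclosion and dissected three hours later will be at most about five hours old. At emergence, Drosophila melanogaster ovaries are immature, with the most advanced chambers generally at stage 7 or earlier. Yolk accumulation develops over the following hours and first day at 25°C. These flies spend no more than two hours at that temperature as adults, and the remaining three at 11°C, where development is much slower. Their ovaries should therefore be previtellogenic.

The cold, short-day holding resembles a protocol for reproductive dormancy, and three hours would be far too brief to establish that state. But the aim is yolk-free tissue at one collection age, which depends only on the ovaries not yet having matured. Whether Canton-S maintains an arrest, or responds to the photoperiod, does not affect that. Nor is brief exposure to 11°C likely to cause the structural injury associated with severe chilling.

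An older female slipping into the collection is a possible source of yolky chambers, but clearing the bottles at lights-on and collecting within two hours makes that unlikely. An occasional advanced chamber would also be caught by the coded scoring. Stage 8 is the appropriate boundary because it marks the onset of yolk uptake. DAPI and phalloidin do not stain yolk itself, but they show chamber size, nuclear morphology and oocyte enlargement well enough for staging, and the mated five-day-old females supply clear vitellogenic examples.

The two groups differ in age, mating and temperature, which would confound a test of what suppresses yolk deposition. An atlas showing ovaries with and without yolk makes no such causal claim. Forty females from four bottles should provide ample reference material and guard against one unusual culture. The plan is fine to run as written.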